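A marker is known to be specific only among the cells that someone has examined. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts given a regeneration-blocking drug, however, the extra positive cells lack a fibroblast reporter, so counting them credits fibroblasts with another population's response. Only an independent label exposes the error.

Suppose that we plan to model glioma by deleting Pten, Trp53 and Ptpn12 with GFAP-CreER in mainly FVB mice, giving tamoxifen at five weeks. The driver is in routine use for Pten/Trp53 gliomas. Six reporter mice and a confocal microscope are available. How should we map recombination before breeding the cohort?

Here too, one marker defines a population, and any unexamined lineage sharing it is silently included. GFAP replaces actin, but because the driver alters cells permanently, even a few strays can found tumors. A map limited to expected lineages would understate that risk.

One GFAP-CreER line recombines in a small percentage of skin endothelial cells. Pten/Trp53 deletion gives no skin vascular lesions, yet adding Ptpn12 loss gives angiosarcoma in nearly every mouse. Therefore induce reporters with the study's regimen, keep uninduced controls, and add CD31 to the lineage stains in every tissue. Prioritize head, extremity and perianal skin, even if it looks unlabeled. Find the vessels first, inspect them for reporter in confocal stacks, and report the labeled fraction of endothelium at each site.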